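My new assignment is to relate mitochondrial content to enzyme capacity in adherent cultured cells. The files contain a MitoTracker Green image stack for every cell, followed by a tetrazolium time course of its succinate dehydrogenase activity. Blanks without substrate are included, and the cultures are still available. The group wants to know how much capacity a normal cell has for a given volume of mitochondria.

A quick analysis would present the capacity of stained cells as normal, and it would probably be too low. Ordinary MitoTracker Green loading can suppress succinate dehydrogenase activity even after thorough washing. Bypassing the respiratory chain with an artificial carrier does not help, and blanks only remove background. Binding to thiols might explain the effect, but that is unproven.

I therefore need new measurements. Sister cultures that have never seen dye will tell me the native rate and how far off the files are. To pair volume with activity, I will express matrix-targeted GFP, image each cell, and then assay it. I will convert its blank-corrected linear slope at 570 nm using rate = (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length in cm), where OD is optical density, and divide by the fraction of the cell occupied by mitochondria.

GFP seems to leave activity intact, but little is known across cell types, so I will compare 20–30 labelled, imaged cells with as many unlabelled ones. Every group gets the same label, because GFP yields larger volume fractions than MitoTracker Red and nobody knows which is truer.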